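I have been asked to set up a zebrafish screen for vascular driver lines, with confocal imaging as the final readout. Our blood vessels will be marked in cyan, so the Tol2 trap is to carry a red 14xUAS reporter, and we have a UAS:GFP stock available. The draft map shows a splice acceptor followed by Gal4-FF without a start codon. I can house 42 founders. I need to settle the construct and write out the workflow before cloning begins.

The activator is the first thing I need to change. I see the appeal of Gal4-FF, since overexpressed Gal4-VP16 is toxic and Gal4-FF works in other zebrafish constructs. But mine is a Tol2 fusion trap with 14xUAS, where Gal4-FF gives dimmer embryos and far fewer lines, probably because it activates the reporter too weakly.

My 42 founders, if preselected, should give about six lines with Gal4-VP16. With Gal4-FF I would expect two at best and could get none. Those totals cover all tissues, so I have no yield to spare when looking for vessels. Very bright Gal4-VP16 lines can also be overtly normal as larvae.

First, I will clone the trap with Gal4-VP16, still without a start codon.

Second, if the group wants to keep Gal4-FF in contention, I will sequence that vector and inject the two side by side, each with and without transposase. At three days I will image the red channel at fixed settings, confirm that embryos without transposase are dark, and compare the rest. A little signal will not satisfy me, and a clearly dimmer candidate will be set aside. This takes days, whereas raising unproductive founders takes months.

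Third, I will inject one-cell embryos with 25 pg of plasmid and 25 pg of Tol2 transposase mRNA, score them at three days, and raise my founders from the brightest 20–30% of survivors.

Fourth, I will cross the adults to our UAS:GFP stock. Gene traps will light up both red and green. Red alone marks an enhancer acting directly on the vector's reporter. I will compare the red and green patterns with the cyan vessels on the confocal.

Fifth, because subtle or adult toxicity could occur, I will compare carriers with noncarrier siblings before using a line to measure vessel growth.

I am redrawing the map with Gal4-VP16 today.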